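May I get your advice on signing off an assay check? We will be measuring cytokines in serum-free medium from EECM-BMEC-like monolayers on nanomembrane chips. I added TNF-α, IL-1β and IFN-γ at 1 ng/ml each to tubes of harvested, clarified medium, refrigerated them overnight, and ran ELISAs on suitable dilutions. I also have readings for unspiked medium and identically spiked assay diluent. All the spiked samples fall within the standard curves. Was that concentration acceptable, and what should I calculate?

Readings like these arise when antibodies capture a known addition of protein, so they reflect recovery from the medium. This mixture can injure living EECM-BMEC-like layers overnight at a few tens of pg/ml, but yours went into harvested medium and never touched the cells. Your 1 ng/ml spike is fine.

For each cytokine, correct for dilution, subtract the unspiked reading from the spiked reading, divide by the spiked diluent result, and multiply by 100. Sign off if replicates agree and recovery meets your laboratory's limits, commonly 80 to 120%.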